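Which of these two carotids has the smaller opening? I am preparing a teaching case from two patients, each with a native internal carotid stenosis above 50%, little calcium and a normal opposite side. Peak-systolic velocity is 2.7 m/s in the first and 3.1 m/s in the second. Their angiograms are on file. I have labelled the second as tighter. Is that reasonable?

Measure total lesion length on those angiograms first. From about 7 mm upward, longer lesions show higher velocities at the same area, so they look tighter than they are. Estimate area in mm² as 0.31 × L/(PSV − 2.02), with length L in millimetres and peak-systolic velocity (PSV) comfortably above 2.02 m/s. If your lengths were 9 and 22 mm, the areas would be roughly 4 and 6 mm², reversing your labels. These estimates are rough and findings differ between labs, so check the order against angiographic densitometry or intravascular ultrasound.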